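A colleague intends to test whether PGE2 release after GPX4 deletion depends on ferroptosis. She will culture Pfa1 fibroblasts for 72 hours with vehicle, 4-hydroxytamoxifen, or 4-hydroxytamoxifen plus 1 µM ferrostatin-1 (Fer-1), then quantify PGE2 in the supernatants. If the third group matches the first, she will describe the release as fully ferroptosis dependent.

The only cells receiving Fer-1 in this plan are also losing GPX4. That matters because this very exposure suppresses basal prostaglandin release in healthy Pfa1 cells. Deletion could still raise PGE2 from a lowered starting point and happen to land at the vehicle value. The rescue may be real, but these groups cannot show it.

She should add uninduced cells with Fer-1, confirm that basal PGE2 is high enough to quantify a decrease, and compare cell counts in the two healthy groups. A reasonable first analysis, although unproven for this purpose, is an interaction test on log concentrations, asking whether Fer-1 shrinks the fold induction. FSP1 overexpression can provide corroboration, with its own uninduced group because it might also reduce the baseline. Agreement would point to dependence on lipid peroxidation without showing that death is required.

Medium itself contains oxylipins, so she should also incubate cell-free wells and claim net release only above both these and live-cell supernatant. I would approve the expanded plan, with Fer-1 alone as the rescue reference if basal PGE2 drops.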